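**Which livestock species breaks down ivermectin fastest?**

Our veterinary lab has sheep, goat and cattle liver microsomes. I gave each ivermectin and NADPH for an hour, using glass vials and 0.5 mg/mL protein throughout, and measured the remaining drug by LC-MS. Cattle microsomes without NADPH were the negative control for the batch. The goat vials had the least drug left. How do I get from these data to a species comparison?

**Best answer:** You need sheep and goat incubations without NADPH before you can rank anything. A drug this hydrophobic can go missing without being metabolized, and the amount can differ between preparations by tens of percentage points despite matching vials and protein. Subtracting the cattle control could generate the whole goat result, or mask activity in sheep.

For those two species, report only parent recovered and say that the fraction metabolized is undetermined. Even a tentative estimate would be unsupported. Then repeat the work as follows.

1. Give each species replicate vials with and without NADPH, and include a microsome-free blank. If you add recombinant enzymes later, also test non-expressing host microsomes with NADPH.
2. Measure ivermectin at time zero and every later sampling time. Compare it with the amount added to catch immediate losses. Limit plastic contact and extract everything identically, since an equal volume of acetonitrile may not recover the missing drug.
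3. Within each species, calculate percent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent. Call it unresolved if it lies within replicate scatter.
4. If background loss or scatter rivals depletion, rely on products measured against authentic standards. Percent conversion is 100 × summed background-corrected moles of metabolites / starting moles of parent. Check your stock for metabolite impurities, and treat conversion as a lower bound because products can be missed or adsorbed.
5. Sample early, and compare rates only while product accumulates linearly. One preparation may stop well before another.
6. See whether products roughly account for depletion. List any large gap as unexplained loss, and give both measured and nominal drug concentrations.

The evidence for unequal backgrounds is narrow, and adsorption is only a suspected cause, so there is no correction factor to look up. Your new controls will show whether recovery is equal enough to share one in future.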